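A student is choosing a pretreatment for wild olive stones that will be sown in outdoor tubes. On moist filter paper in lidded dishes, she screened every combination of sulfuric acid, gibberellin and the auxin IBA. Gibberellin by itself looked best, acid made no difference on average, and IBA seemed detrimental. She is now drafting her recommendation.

**1. Can she conclude that acid is unnecessary?**

No. Acid could help with IBA and hurt without it, averaging to nothing, so she should inspect each combination. Dishes also hold gibberellin against the stone, whereas watered tubes let it wash away. Scarification might then be needed for enough to enter, although that explanation is untested.

**2. What should decide her recommendation?**

Performance in normally watered tubes should decide it, because the dish favorite may fail there and a loser may win. She should sow about 70 stones per group: untreated, each agent alone, acid with gibberellin, and all three. After two months or longer, she should analyze live seedlings per stone sown with a binomial model, adding a treatment-by-setting interaction when including the dish data. The reversal is known from one other species, so olive needs its own check.

**3. How should she prepare the triple treatment?**

Acid, timed for olive, comes first because it degrades hormones. She then neutralizes, washes, dries, soaks in gibberellin, drains and dries again. IBA powder goes last so that no soak removes it.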